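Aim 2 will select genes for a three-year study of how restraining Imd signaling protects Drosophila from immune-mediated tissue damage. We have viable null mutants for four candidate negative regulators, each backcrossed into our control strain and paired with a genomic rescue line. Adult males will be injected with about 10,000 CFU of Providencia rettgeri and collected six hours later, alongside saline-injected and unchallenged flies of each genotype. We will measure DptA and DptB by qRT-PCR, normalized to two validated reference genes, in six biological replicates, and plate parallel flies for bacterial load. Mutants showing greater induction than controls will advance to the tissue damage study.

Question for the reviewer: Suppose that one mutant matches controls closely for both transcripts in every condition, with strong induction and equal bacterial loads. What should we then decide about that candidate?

The proposed challenge is about 10,000 live Providencia rettgeri, delivered directly into the body cavity and sampled at six hours. That is a large, growing source of peptidoglycan, and Diptericin transcription is likely to be near its maximum. If receptor activation or Relish-driven transcription is already saturated, removing an inhibitor may add almost nothing. Strong induction in both genotypes is therefore compatible with the loss of an important regulator, although results differ between labs on whether Diptericins miss such a loss under these conditions.

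Several other explanations for a match are well controlled. A null allele excludes incomplete knockdown, backcrossing limits background effects, and equal bacterial loads argue against a weaker stimulus concealing greater sensitivity. Two transcripts, validated references and six replicates make a large missed difference unlikely. Normal unchallenged and saline values also count against a role in holding the resting pathway off, at least as measured in whole flies.

What remains untested is whether the gene sets the sensitivity of the response or ends it. A regulator that degrades peptidoglycan could matter greatly at low doses yet be overwhelmed at this one. A feedback inhibitor must first be induced, and may have its main effect well after six hours. Such a mutant could reach a normal peak and then stay active far too long, which is just the behaviour likely to damage tissue. The selection rule thus risks discarding the candidates best suited to the study. Simply sampling this infection later would not resolve the matter, because persisting bacteria would keep stimulating controls too, and deaths could bias the sample.

I would record this candidate as unresolved. I am confident that the match cannot justify excluding it, though it gives no positive reason to advance it either. Before committing three years, the applicants should run one time course with heat-killed bacteria, at a dose shown to give clearly submaximal induction in controls, sampling at 6, 24 and 48 hours. The candidate should advance if its response is higher or more prolonged and the genomic rescue corrects this. If it still matches controls, they can reasonably set it aside.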